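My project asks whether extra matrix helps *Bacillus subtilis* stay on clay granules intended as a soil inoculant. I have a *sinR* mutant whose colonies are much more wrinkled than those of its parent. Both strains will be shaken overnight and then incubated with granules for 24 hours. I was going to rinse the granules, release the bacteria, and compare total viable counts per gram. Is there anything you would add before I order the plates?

Order enough to plate the starting cultures too, and sort colonies by appearance at both ends of the experiment. A matrix overproducer can be joined quickly by suppressor mutants that grow without that burden. Rinsed granules may retain both kinds, so a total could credit overproducers with cells that have lost the trait.

Use at least three independent wrinkled colonies, giving each only one overnight culture. Break up aggregates before inoculating or plating, and confirm dispersal under the microscope. Choose an agar and colony age at which mutant and parent are clearly distinguishable.

Tally strongly wrinkled and smoother colonies separately. For each class, viable count per gram equals colonies × dilution factor × recovery volume / (plated volume × granule mass in grams). Divide the smoother tally by the combined tally for every inoculum and harvest. A high starting share points to the preculture, while a later rise points to the granule incubation. Restreak several smoother colonies to check that the change is inherited.

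I cannot give a reliable frequency for your strain, so measure it. If the population is mixed, even the wrinkled count will not tell you how a pure culture would perform.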